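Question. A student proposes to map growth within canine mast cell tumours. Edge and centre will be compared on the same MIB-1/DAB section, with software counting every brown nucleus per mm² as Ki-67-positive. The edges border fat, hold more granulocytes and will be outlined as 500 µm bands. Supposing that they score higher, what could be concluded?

Model answer. Variation between staining runs is no concern, because both regions share a slide.

However, one signal is standing in for one population. If it has a second source, it can rise without any rise in the thing of interest. For example, the protein MPP8 is used to track the silencing complex HUSH, but also binds the genome with another partner, and can increase where HUSH declines.

The second source here is granulocytes, concentrated at the edge. The comparison is therefore tilted towards a proliferating front that may not exist, and establishes only that the edge has more brown nuclei.

Granulocytes often acquire weak, nonspecific staining in these tumours, which inflates positive density as well as percentage. The student should classify nuclei by intensity, choose a strong limit that excludes recognisable granulocytes while retaining clearly labelled tumour nuclei, and compare strong nuclei per mm². A surviving difference would be more persuasive, since this appears to reduce the bias. Attributing it to tumour cells would still need KIT and Ki-67 double labelling.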